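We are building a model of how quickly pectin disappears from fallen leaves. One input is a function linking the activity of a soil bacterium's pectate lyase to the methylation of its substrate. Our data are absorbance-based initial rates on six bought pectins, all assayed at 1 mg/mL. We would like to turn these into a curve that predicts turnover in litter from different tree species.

Each rate arises as v = Vmax·S/(Km + S), where both parameters may depend on methylation and chain length. Length can be the stronger predictor, so a curve through all six products could carry a size effect into your model. Isolating methylation requires holding length constant, so measure sizes by size-exclusion chromatography and select matched pectins spanning measured methylation, buying more if necessary.

At low S, v approaches (Vmax/Km)·S, and at high S it approaches Vmax. Since methylation often shifts mainly Km, preferences can fade or flip between these limits. Fit both parameters over 0.01–2 mg/mL for each matched pectin, and give the model those.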